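An intervention aimed at one function can take a second with it. I met this twice in today's reading.

Modellers shuffle a trained neural network's connection strengths to see whether learned wiring matters. Performance collapses, but probably because shuffling also leaves some neurons without enough inhibition. An untrained network with the right overall balance can do nearly as well as the trained one.

Microbiologists mutate a small RNA to break one contact with a messenger, then alter the messenger to restore it. If those bases also serve a second site, rescue can fail despite real pairing. Both tests break more than their users think.

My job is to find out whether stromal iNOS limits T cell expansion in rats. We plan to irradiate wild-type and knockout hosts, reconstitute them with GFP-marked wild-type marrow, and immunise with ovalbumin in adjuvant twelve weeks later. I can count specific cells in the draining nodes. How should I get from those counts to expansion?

Preparing these hosts is my shuffle, intended to remove suppression alone. The overlooked function, like inhibition or the second contact, could be the node's trapping of circulating lymphocytes. In mice, scant evidence indicates that irradiated iNOS-deficient hosts can lose it although intact knockouts keep it. If rats do likewise, I could mistake missing precursors for poor division and get the gene's role backwards.

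That is only a suspicion in rats, so I will test it. Both chimera types and both unirradiated genotypes will have immunised and unimmunised animals. I will pilot a harvest before effectors leave, then calculate each group's fold rise in total and bystander cells. Only with comparable swelling will I call specific counts expansion and compare them with those of intact rats.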